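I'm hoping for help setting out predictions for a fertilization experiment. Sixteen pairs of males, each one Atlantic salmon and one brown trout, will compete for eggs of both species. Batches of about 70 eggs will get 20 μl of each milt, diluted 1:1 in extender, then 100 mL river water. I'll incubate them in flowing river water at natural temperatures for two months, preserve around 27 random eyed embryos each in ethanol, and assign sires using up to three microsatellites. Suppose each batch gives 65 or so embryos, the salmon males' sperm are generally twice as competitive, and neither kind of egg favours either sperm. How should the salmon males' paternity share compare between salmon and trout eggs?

Sperm that are twice as competitive should win two fertilizations for every one won by the rival, giving salmon males about two thirds of the offspring. If neither egg type favours either sperm, that ratio applies to both.

Because paternity is scored at the eyed stage, selective death of hybrids could mimic a preference for same-species sperm. The embryo counts limit this effect, however, since only about five of 70 eggs are unaccounted for. Starting from roughly 47 salmon-sired and 23 trout-sired embryos, even if every loss were a hybrid, the salmon share would rise only to about 72% in salmon eggs and fall to about 64% in trout eggs. That gap of eight percentage points is the extreme case. Some missing eggs will be unfertilized or die regardless of sire, so the actual distortion should be smaller, and hybrid deaths after sampling do not matter.

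The salmon males' share should therefore be about the same in both egg types, near 67%, or 18 of 27 genotyped embryos. Individual batches will scatter by roughly nine percentage points from sampling alone, but the average difference within male pairs should be near zero.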